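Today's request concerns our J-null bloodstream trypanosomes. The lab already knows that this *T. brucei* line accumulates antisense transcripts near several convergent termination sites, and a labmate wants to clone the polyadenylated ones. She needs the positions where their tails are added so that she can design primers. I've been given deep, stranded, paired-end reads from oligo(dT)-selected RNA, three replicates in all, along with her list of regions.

Seeing antisense and only one library type makes me pause. Had she asked for a survey of termination defects in a new mutant, I'd want rRNA-depleted libraries alongside these, because selected RNA can look nearly unchanged when antisense rises across whole units, as it does without H4v.

She wants tail addition sites, however. Every molecule of interest is polyadenylated by definition, so the RNA that selection leaves behind is outside the question. Depletion would mostly add reads that can't locate a tail. I'll use what I have.

I'll pull out reads ending in a run of A, or beginning with T in the reverse orientation, trim those runs, and map what remains. I'll keep unique alignments on the antisense strand in her regions. Wherever the genome itself is A-rich at the junction, I'll discard the candidate, since the apparent tail may be templated. Then I'll cluster neighboring ends and rank the clusters by support across replicates. She can place her primers upstream of the strongest sites and confirm the ends by 3′ RACE.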